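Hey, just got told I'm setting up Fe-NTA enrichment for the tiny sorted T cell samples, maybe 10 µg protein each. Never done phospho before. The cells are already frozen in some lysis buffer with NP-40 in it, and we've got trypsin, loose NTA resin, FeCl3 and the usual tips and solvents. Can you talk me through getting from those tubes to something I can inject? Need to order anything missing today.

I'd use SP3 to remove the NP-40, digest on the beads, then enrich in a tip. Today, order carboxylated magnetic SP3 beads and, if missing, a magnet, TCEP, chloroacetamide, TEAB, Benzonase, phosphatase inhibitors, a micro BCA kit, EDTA, ammonia solution, C8 and C18 discs and low-binding tubes. Practise on 10 µg of bulk cell lysate first.

1. Thaw on ice, adding phosphatase inhibitors if absent. Treat with Benzonase and 2 mM free magnesium for 15 minutes, since nucleic acids compete during enrichment. Clarify and measure protein.
2. Add 5 mM TCEP and 20 mM chloroacetamide, buffered near pH 8, for 30 minutes at 45 °C.
3. Add 100 to 200 µg of beads and ethanol to 50 to 60%. Shake for 10 minutes, then wash three or four times with 80% ethanol, changing tubes once.
4. Digest overnight at 37 °C with 0.4 µg trypsin in 25 µL of 50 mM TEAB. Acidify, desalt on C18 and elute in 50 µL of 80% acetonitrile with 0.1% TFA, your loading buffer.
5. Meanwhile, strip the resin with 100 mM EDTA if it carries nickel, and rinse thoroughly with water. Charge with fresh 10 mM FeCl3 for 30 minutes, then wash with water and loading buffer.
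6. Mix the peptides with about 2 µL of settled resin for 30 minutes. Transfer onto a C8 plug and wash three times with 50 µL of loading buffer. Keep the flow-through for total proteome analysis.
7. Elute twice with 20 µL of 50% acetonitrile containing 1% ammonia, directly into enough 10% formic acid to acidify it.
8. Dry, redissolve in 6 µL of 0.1% TFA, spin and inject nearly everything.

Expect hundreds to a few thousand phosphopeptides, depending on the instrument. If the practice run is poor, ready-made magnetic Fe-NTA or Zr-IMAC beads are easier to handle. For many samples, TMT labelling and pooling before enrichment helps with the low input.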